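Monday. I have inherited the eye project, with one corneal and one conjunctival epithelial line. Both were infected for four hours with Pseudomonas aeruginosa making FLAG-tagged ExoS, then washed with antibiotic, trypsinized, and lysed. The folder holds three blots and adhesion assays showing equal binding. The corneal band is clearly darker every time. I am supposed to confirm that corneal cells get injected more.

What else would survive trypsin? ExoS in engulfed bacteria would, along with anything they secreted inside. I think of Pseudomonas as extracellular, but lines that bind it equally can differ severalfold in uptake. Plating total cell-associated bacteria would only lump both populations together.

So I need chamber slides matching the blot's medium, dose, and timing, plus an earlier set before rounding. I'll stain surface bacteria red, fix, permeabilize, and stain all bacteria green, adding FLAG and actin stains. Green-only bacteria are internal. I'll tally both classes in about 150 cells per condition across separate infections, watching for FLAG around internal ones.

Then I'll compare corneal-to-conjunctival ratios for band, internal count, and external count. Any new strain or treatment gets its own counts and blot, so I can see whether the bands converge when uptake does. I'll also check whether the RalA shift agrees with the bands.

If signal tracks internal counts, I'll write "more cell-associated ExoS with more internalization." That is only a correlation and leaves extra injection possible. If uptake matches or is negligible, the injection reading stays reasonable.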